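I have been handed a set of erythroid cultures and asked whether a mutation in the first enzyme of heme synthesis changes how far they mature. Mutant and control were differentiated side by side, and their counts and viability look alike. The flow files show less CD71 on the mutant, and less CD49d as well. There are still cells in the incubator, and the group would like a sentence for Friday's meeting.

I should stage cytospins before I write that either culture is ahead. My temptation is to let CD49d vouch for CD71, since it is not a classical iron-regulated protein. But cells short of heme and loaded with iron can lose both while remaining immature. Good viability would not warn me, and another run would carry the same bias.

So I will score May-Grünwald-Giemsa slides blind, from proerythroblast to orthochromatic, going by size and chromatin because color depends on heme. Prussian blue and a labile iron probe will tell me about loading.

Then I need a rescue culture with 1 mM 5-aminolevulinic acid. If heme and late forms increase while ring sideroblasts decline, I have grounds to blame a lag on heme deficiency. For later assays, I will skip marker sorting and harvest controls early enough to look no more mature than the mutant.

The reversal rests on little evidence, so I cannot assume it here either. Until I have slides, my sentence is: "Both markers are lower, but they may not track maturation in these cells."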